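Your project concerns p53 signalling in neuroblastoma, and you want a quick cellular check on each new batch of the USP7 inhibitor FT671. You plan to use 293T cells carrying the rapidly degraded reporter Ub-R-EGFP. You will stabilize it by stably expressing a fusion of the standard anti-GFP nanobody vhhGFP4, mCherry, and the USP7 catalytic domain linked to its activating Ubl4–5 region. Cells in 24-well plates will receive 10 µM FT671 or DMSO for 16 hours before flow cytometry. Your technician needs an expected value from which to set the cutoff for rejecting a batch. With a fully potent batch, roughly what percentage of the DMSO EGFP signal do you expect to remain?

For the signal to collapse, FT671 has to inhibit the fusion, and the reporter's survival has to depend on that catalytic activity. The first seems safe to me. FT671 binds the catalytic domain itself, so the missing USP7 regions should not matter much, and 10 µM is far above its nanomolar potency. Sixteen hours is ample if the reporter resumes its normal rapid turnover. I also doubt that p53-driven death will distort things, since large T antigen blunts p53 in 293T cells.

The second condition troubles me. I cannot treat vhhGFP4 as an inert tether. It binds folded GFP very tightly, which should stabilize a barrel that is already difficult for the proteasome to unfold. Ub-R-EGFP offers only a short extension for ubiquitination and engagement, and a bulky bound fusion could hinder both. The reporter could therefore accumulate largely through binding, with deubiquitination contributing little. FT671 would leave that protection intact, and nothing stated shows that the rescue requires catalysis.

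Could the nanobody's effect on brightness mislead me too? It should apply to both treated and control wells, so it mostly cancels. Could the inhibited fusion become ubiquitinated and be destroyed along with its cargo? That is possible, and is my main reason for allowing a substantial drop. But any protected EGFP is long-lived and continually replenished, so cell division alone will not lower its level relative to DMSO.

On balance, I expect binding to preserve most of the fluorescence. A potent batch and a dead one would then read similarly, and at such a high dose, partial loss of potency would be harder still to see.

I expect roughly 85% of the DMSO signal to remain with a fully potent batch. I am only moderately confident, because protection by the nanobody itself is a risk I have inferred, and the exact figure is loose. Do not set a rejection cutoff from this assay, since it could discard good batches.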